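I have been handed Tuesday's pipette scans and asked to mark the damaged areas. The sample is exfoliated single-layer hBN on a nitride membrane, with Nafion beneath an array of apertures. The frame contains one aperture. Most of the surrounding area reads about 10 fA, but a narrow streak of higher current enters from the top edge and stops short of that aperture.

The streak runs off the frame, and there are other apertures out there. It could be a wrinkle whose cavity, probably holding water, carries protons to a neighbour's Nafion. Calling it damage now could throw away real transport. Such conduction is only thinly documented, so I need to check. I will take wider atomic force microscopy height and adhesion images, overlay the current, and follow any matching ridge outward. If it reaches an aperture, I will label it probable channel transport. Otherwise, I will investigate damage. My baseline will use only flat supported crystal away from rims and ridges.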